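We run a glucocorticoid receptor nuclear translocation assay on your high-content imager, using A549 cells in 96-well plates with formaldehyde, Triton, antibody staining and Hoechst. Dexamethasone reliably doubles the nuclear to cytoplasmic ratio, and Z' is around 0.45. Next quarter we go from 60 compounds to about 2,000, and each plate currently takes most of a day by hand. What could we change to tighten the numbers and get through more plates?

Automating the washes and moving to 384-well plates should gain you the most. At 320 compounds per plate, your library fits on seven plates, or fourteen in duplicate, against 25 per pass now.

- Use a bulk dispenser and plate washer. Start around 2,500 cells per well, and rest plates for 30 minutes at room temperature before incubation to reduce edge effects.
- Give cells charcoal-stripped serum overnight, since serum steroids raise baseline nuclear GR.
- Hold DMSO constant, at 0.5% or less, and stagger dosing so every plate gets the same 60 minutes or so.
- Add concentrated formaldehyde straight to the medium to 4%, combine Triton with blocking, and add Hoechst with the secondary. An overnight primary lets you batch plates, while a conjugated primary saves a step if it's bright enough.
- Subtract background, use a slightly eroded nuclear mask and a narrow cytoplasmic ring, and take the median of 300 or more cells. Try this on existing images first, along with nuclear minus cytoplasmic intensity.

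Pilot on three days with 16 vehicle and 16 dexamethasone wells (100 nM) per plate, aiming for Z' above 0.5, though 0.45 is workable with duplicates. Flag wells with cell loss or compound fluorescence, and confirm hits by dose response. Without automation, stay in 96 wells and batch four to six plates.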